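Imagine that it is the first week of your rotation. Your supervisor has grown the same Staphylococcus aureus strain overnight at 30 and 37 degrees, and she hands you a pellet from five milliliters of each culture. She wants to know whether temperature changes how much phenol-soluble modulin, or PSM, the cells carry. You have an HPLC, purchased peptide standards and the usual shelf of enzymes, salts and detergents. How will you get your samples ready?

Most of you would open the cells with lysostaphin, add CHAPS, spin, and call the liquid the total. Unfortunately, you should expect less PSM in that liquid than if you had left out the enzyme. Why? These peptides have a greasy face, and you have just surrounded them with cellular proteins and lipids. Perhaps they stick and go down with the debris. That is only a hypothesis, and we don't know how much the loss varies among strains. You can see for yourself by lysing half a pellet and washing the other half.

So keep your cells whole. Give them ten minutes on the vortex in 300 microliters of six molar guanidine hydrochloride. Two percent CHAPS works too, but water won't. Spin for five minutes at twenty thousand g, and take the supernatant through cleanup and HPLC. Then run a gel with equal cell equivalents of your wash and a lysate. You want fewer bands in the wash.

When you report back, tell her that you measured what could be extracted from the surface. And if she suggests subtracting that from a lysate to see what's inside, explain that the lysate was never a total.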